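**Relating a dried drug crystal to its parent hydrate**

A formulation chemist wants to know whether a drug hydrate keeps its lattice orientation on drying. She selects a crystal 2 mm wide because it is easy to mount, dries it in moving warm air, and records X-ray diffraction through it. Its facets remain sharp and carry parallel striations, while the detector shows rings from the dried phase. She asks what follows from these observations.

Transmission diffraction weights each region roughly by its illuminated volume. Suppose water escapes freely from a layer of depth d, which stays oriented, while deeper water dissolves and randomly reprecipitates the solid. For a fully illuminated cube of side L greater than 2d, the oriented fraction is

f = 1 − (1 − 2d/L)³.

For large L, this approaches 6d/L. Rings then dominate, although microscopy sees only the ordered layer. As L falls to 2d, f reaches one. Since L is the size during dehydration, grinding afterwards achieves nothing.

This simplified picture probably explains why millimetre-sized gypsum yields random bassanite even with ventilation, whereas micrometre grains stay oriented.

The chemist should therefore grind the hydrate to micrometre size, confirm that it is still the hydrate, and only then dry it. She should record low-dose electron diffraction from several grains and positions, watching for beam damage. Single-crystal product spots from formerly single grains support inheritance.

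Whether her compound follows gypsum needs testing, and d is unknown. Measuring several thicknesses by one technique would reveal any crossover.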